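What does a normalised number tell you if its standard can shift?

Leaf peroxide can be measured with a fluorescent sensor whose minimum is set using the reducing agent DTT. In leaves with disturbed redox balance, DTT can oxidise the sensor instead, probably by triggering peroxide production. The minimum is then too high, and the leaves seem less oxidised than they are.

Reward in mice is often measured as sucrose solution drunk divided by all fluid drunk. A first injection can increase water drinking, probably through stress. The score then drops, suggesting a loss of pleasure, even though sucrose consumption has hardly altered.

Neither score can be interpreted until its reference has been examined alone.

**Exercise**

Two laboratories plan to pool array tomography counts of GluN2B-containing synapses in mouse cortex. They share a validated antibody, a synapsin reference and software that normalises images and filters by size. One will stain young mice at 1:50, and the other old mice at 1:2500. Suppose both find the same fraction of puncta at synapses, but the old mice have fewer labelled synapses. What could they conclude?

**Solution**

The matching fractions seem to certify equivalent staining, but each rests on a reference, total puncta, that staining affects. That total corresponds to the sensor's minimum or the mouse's fluid intake. Unlike them, it moves along with the numerator, so it masks a difference. Dilution alone could produce the shortfall, and the laboratories cannot attribute it to age.

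With this kind of detection, a validated antibody keeps about the same synaptic fraction over a hundredfold dilution, while the density of detected synapses falls roughly two- to eightfold. The fraction is useful for ranking antibodies against one target, but dilution must be chosen by density. The laboratories should titrate on sections from one block, count synapses per cubic micrometre at a common cutoff, and stain both ages at one dilution that preserves this count, probably between 1:25 and 1:125.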